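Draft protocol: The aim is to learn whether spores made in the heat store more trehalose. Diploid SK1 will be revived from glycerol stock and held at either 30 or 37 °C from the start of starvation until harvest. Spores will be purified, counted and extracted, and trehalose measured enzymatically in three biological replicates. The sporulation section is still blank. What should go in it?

Comments: The material for this assay has to be made under conditions that the cells can only just cope with. Yield there can hinge on the way they are cultured, because a tolerance found with one procedure need not hold for another.

A biochemist wanting bulk material would naturally choose flasks. At 37 °C that harvest would be over nine-tenths unsporulated cells, leaving few spores to extract and making any carryover a serious contaminant. Switching to a heat pulse would mean that the spores were no longer made wholly in the heat.

SK1 does sporulate efficiently at a constant 37 °C when the plate procedure is used. This dependence on method is an observation with no established mechanism, so keep the steps together:

1. Grow three independent colonies overnight at 30 °C in 5 mL YPD each.
2. Pellet gently for two minutes and resuspend in 450 µL sterile water.
3. Spread 150 µL per plate of 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.
4. Incubate for ten days, with both temperature groups on plates.
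5. Scrape into water and count at least 200 cells twice, noting spores per ascus, since some asci will be incomplete.
6. If the assay needs more material, scale up with more overnight cultures and more plates.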